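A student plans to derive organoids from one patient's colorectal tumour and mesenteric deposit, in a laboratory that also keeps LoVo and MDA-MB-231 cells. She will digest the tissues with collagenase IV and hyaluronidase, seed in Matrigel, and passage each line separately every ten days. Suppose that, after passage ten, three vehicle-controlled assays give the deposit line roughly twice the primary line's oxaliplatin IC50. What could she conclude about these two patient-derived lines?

Let's first ask whether we are still comparing the patient's cells at passage ten. LoVo or MDA-MB-231 can grow in Matrigel, and a fast-growing contaminant could take over within a hundred days. But that needs an actual transfer, followed by enough overgrowth to shift the dose response. We have separately passaged cultures and no reported change in growth or morphology, so sharing a laboratory doesn't make it likely. Routine STR profiling against the patient's tissue would confirm identity.

Next, could growth rate explain the gap? Slower cultures can look more resistant in an endpoint assay, and a large difference in doubling time could produce a twofold shift. Nothing here points to that, and we can check growth in the vehicle wells. It would affect our explanation of the difference, while the measured IC50s would stand.

So we can conclude that, at these passages and under these assay conditions, the deposit-derived line is less sensitive to oxaliplatin than the primary-derived line, needing roughly twice the concentration for half-maximal inhibition. That describes these two lines, and it doesn't establish clinical resistance or a general property of mesenteric deposits.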